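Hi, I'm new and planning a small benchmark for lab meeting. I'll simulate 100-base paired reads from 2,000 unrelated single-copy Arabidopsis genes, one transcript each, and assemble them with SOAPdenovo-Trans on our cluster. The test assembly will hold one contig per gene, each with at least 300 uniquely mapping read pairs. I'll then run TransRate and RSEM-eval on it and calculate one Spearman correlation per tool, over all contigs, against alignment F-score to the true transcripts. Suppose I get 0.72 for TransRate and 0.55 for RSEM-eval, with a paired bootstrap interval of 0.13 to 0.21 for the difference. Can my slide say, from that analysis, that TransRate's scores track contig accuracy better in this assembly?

The claim concerns how two scores rank the contigs of one assembly, so each part of the design needs checking against that scope. Simulation supplies known transcripts, making the alignment F-score a direct measure of accuracy. It also supplies cleaner reads than a real library, and SOAPdenovo-Trans contributes its own characteristic errors. Both limit generalisation, but the two tools face the same reads and contigs, and the wording already confines the result to this assembly.

The choice of genes could matter if isoforms, paralogues or several fragments of one transcript competed for reads. Related contigs would then have linked scores, and resampling them individually could give too narrow an interval. Here, 2,000 unrelated single-copy genes each contribute one contig, so the contig is a reasonable independent unit.

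Read support could also distort a pooled correlation. A block of unsupported contigs at a tool's minimum score might create an apparent advantage without good ranking among the rest. With at least 300 uniquely mapping pairs per contig, that block is absent. RSEM-eval's contig score also reflects read count and length, which may help explain a weaker correlation with F-score. That is a property of the score being tested, however, and leaves the comparison valid.

Spearman correlation uses ranks, so the tools' very different numerical scales do not matter, and any tied F-scores are the same for both. The paired bootstrap accounts for the two correlations sharing contigs and reference values. The difference is 0.72 minus 0.55, or 0.17, and its interval lies well above zero, with a width plausible for 2,000 contigs.

Yes, those results would firmly support the statement. The slide can say that TransRate's scores track contig accuracy better than RSEM-eval's in this simulated assembly, with Spearman correlations of 0.72 versus 0.55 and a paired bootstrap interval of 0.13 to 0.21 for the difference.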